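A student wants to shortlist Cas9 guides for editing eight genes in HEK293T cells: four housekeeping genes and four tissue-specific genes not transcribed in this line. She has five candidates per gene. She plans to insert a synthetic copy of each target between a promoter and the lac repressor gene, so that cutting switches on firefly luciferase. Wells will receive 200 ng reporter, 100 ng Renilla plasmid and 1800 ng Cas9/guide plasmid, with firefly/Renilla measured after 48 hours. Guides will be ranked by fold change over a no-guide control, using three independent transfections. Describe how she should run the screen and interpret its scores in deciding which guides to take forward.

Cutting the reporter should reduce lac repressor production and release luciferase, so fold change reflects a guide's activity on a plasmid target. The main question is whether this carries over to chromosomes, particularly at the four silent genes, where chromatin could hinder Cas9. To spoil the shortlist, however, accessibility would have to reverse the order among one gene's five candidates. A locus-wide reduction leaves that order intact, and Cas9 routinely edits untranscribed genes in dividing HEK293T cells. Local nucleosomes may swap close competitors, but guides that are intrinsically poor should perform poorly in both settings.

Each insert could also alter basal repressor expression, and hence the available signal range. Comparing every guide with a no-guide control carrying the same reporter handles most of this, although small score differences between constructs deserve little weight. Cutting endogenous housekeeping genes is unlikely to distort the ratio much within 48 hours, since existing protein persists and Renilla absorbs general effects on expression.

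She should therefore run the screen as planned, including the PAM in each insert, keeping total DNA constant with guide-free Cas9 plasmid, and including a known active guide. She should divide each firefly/Renilla ratio by its matched control, average the three transfections, and rank within each gene. The best two guides per gene can go forward, with near ties settled by cut position and predicted specificity. The scores should provide a useful shortlist for both gene classes, while actual editing percentages will come from sequencing the endogenous loci afterwards.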